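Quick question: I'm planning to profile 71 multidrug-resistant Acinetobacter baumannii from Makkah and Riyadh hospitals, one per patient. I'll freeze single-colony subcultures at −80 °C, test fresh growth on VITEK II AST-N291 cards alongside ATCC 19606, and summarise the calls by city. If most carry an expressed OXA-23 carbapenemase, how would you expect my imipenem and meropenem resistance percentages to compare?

Your two percentages will differ only where an isolate falls on different sides of the two drugs' breakpoints. OXA-23 hydrolyses both carbapenems. It turns over imipenem faster, but in A. baumannii it works behind a poorly permeable outer membrane and alongside efflux, which particularly affects meropenem. When it is well expressed, typically from an upstream ISAba1 promoter, both MICs are usually around 16 to 64 mg/L or higher. That clears the CLSI resistance breakpoint of 8 mg/L for each, so the kinetic difference should rarely change your calls.

You could get disagreement among isolates with weak expression or no carbapenemase, where a one-dilution difference on VITEK can move a borderline result between categories. With most isolates expressing OXA-23, that should involve only a few. Loss of a plasmid-borne gene during storage is also possible, but it is unlikely with freezing at −80 °C and minimal subculture, and it would lower resistance to both drugs together.

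I'd expect your imipenem and meropenem resistance percentages to be high and identical or nearly so, both overall and within each city. They should roughly match the proportion expressing OXA-23, or exceed it if other isolates carry enzymes such as OXA-24/40 or NDM. One isolate is about 1.4 percentage points overall, and roughly 3 within a city if your split is even, so a small gap would have little biological meaning. Go ahead as planned, state which breakpoints you used, and check any isolate called resistant to one drug but susceptible to the other by broth microdilution.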